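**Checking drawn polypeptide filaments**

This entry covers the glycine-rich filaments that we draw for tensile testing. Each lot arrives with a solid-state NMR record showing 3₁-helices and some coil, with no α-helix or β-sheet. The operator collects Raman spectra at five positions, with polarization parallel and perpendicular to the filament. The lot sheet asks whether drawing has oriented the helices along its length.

1. Use amide I as usual. It can conceal alignment when α- and 3₁-helices coexist and offset one another, but these lots contain just one type.
2. Fit helix and coil components with matching parameters in both spectra, letting only heights differ, so that intensities are comparable.
3. Average the helical P = (I∥ − I⊥)/(I∥ + I⊥) over all positions, because drawing can be uneven.
4. Enter "aligned" for clearly negative values, since perfectly axial 3₁-helices give about −0.73. Enter "no alignment detected" for values indistinguishable from zero.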